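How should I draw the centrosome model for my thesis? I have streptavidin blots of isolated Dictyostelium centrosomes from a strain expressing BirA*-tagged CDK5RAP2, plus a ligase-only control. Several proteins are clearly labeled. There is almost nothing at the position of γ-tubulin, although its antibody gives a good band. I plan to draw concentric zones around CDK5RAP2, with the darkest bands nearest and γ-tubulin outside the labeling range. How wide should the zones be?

Best answer: The protein you want to move outward is Dictyostelium γ-tubulin, which accepts biotin poorly. It stays faint even when fused to the ligase, while that fusion strongly labels CDK5RAP2 and CP148. Your drawing would separate real neighbors.

Band strength roughly follows local amount multiplied by a proximity factor and by the ability to accept biotin. The last factor can reverse the order, so intensities cannot give you zone widths.

Before drawing, put BirA* on γ-tubulin and check its localization. Run the centrosomes across one broad gel, cut the blot into strips, probe separately with streptavidin and specific antibodies, and realign them. Discount the natural carboxylase bands near 77 and 80 kDa. Expect strong scaffold bands, a weak fusion band, and little or no labeling of endogenous γ-tubulin.

Then draw arrows from each bait to the proteins it specifically labels, counting either direction as support for proximity within roughly 10 nm. The evidence for γ-tubulin's behavior is qualitative and limited to this organism, so let your own blot justify that arrow.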